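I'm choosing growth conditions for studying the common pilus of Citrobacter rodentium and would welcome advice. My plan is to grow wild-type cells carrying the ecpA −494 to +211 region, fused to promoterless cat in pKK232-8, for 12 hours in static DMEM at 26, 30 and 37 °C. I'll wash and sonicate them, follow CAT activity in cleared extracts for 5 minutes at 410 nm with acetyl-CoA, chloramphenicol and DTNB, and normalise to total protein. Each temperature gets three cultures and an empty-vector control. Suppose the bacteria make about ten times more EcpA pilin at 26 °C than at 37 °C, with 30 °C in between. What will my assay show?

Your spectrophotometer will be responding to yellow thionitrobenzoate, released when DTNB meets a free thiol. CAT supplies that thiol as CoA when it acetylates chloramphenicol, and 410 nm is effectively at the absorbance peak. Extract thiols and other enzymes that cleave acetyl-CoA can also give colour. However, washing removes the medium, existing thiols mostly give an early jump, and your empty-vector extracts measure the continuing background at each temperature. If the ecpA fragment were silent, you would see only that background. It could blur a weak 37 °C value, but would not manufacture a temperature trend after subtraction.

The more substantial question is whether CAT from a plasmid follows pilin from the chromosome. Copy number can vary with growth conditions, extra promoter copies can dilute regulators, and CAT would miss control of pilin stability. To erase your trend, though, copy number or CAT accumulation would need to favour 37 °C about tenfold, whereas roughly twofold differences are more plausible. CAT folds well and is stable across this range, and assaying all extracts at one temperature removes any difference in catalytic rate. Temperature control of fimbriae commonly acts through transcription, and your fragment includes substantial sequence on both sides of the start, where regulators such as H-NS typically bind. Nothing here suggests that the pilin difference arises mainly at a later step. Protein normalisation also handles differences in culture yield.

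I would expect CAT specific activity to be highest at 26 °C, intermediate at 30 °C and lowest at 37 °C, with empty-vector rates low throughout. The difference should be severalfold or more, plausibly near tenfold, although it needn't match the pilin ratio exactly. Use the initial linear slopes, diluting the 26 °C extracts if necessary. Static DMEM at 26 °C would be the sensible choice of the three for studying the pilus.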